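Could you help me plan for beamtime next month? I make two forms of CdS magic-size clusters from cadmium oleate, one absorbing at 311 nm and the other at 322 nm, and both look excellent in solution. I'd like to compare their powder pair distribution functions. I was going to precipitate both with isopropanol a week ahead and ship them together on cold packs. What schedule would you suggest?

Spend this month remaking both with phenylacetate. Oleate clusters can partly become quantum dots while being purified, which could obscure the difference you want.

1. Prepare cadmium phenylacetate and adapt the oleate conditions: 4:1 cadmium to sulfur, 30 mmol/kg sulfur in octadecene, and 180 °C for 20 minutes under nitrogen. Stop before dots appear.
2. Incubate until absorption plateaus. Try 20 hours at 4 °C for 311 nm, or 60 °C for 322 nm.
3. Test the washes on small portions, since this ligand has a mixed record across groups. Include an aprotic antisolvent, as alcohols can favor 311 nm. Reject any workup that moves or broadens the peak or adds longer-wavelength absorption.
4. Vacuum-dry just before beamtime, and control each sample's temperature separately through shipping and measurement. Cold packs could leave you with two 311 nm samples, because powder can convert at 15 °C. The reverse occurs at 50 °C. Time these changes beforehand to set your schedule.
5. Take spectra again after scattering. The feature near 8 Å should be single for 311 nm and split for 322 nm.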